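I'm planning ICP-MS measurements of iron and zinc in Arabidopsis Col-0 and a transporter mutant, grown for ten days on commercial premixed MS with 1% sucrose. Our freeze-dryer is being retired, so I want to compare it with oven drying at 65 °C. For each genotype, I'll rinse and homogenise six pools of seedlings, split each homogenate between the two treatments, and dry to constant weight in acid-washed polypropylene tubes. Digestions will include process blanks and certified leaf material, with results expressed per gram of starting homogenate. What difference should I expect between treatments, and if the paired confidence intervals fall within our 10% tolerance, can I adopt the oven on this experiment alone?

Iron and zinc in plant tissue are not volatile at 65 °C or under freeze-drying conditions. Heating can change their binding and oxidation state, but acid digestion followed by ICP-MS measures the total of each element, so both halves of a homogenate should give the same amount.

Warm tissue can lose some dry matter through respiration or sugar degradation, which could shift a concentration expressed per gram of dry weight. Your denominator is the starting homogenate, so that effect drops out. Residual MS medium and iron deposited on roots could inflate the totals, but you rinse and homogenise before splitting, so any carryover is shared between treatments. Uneven splitting would add scatter and show up as wider paired intervals.

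Contamination is the more plausible way for an oven to differ, since dust and corroded fittings can carry both metals. However, the samples sit in acid-washed polypropylene, and any pickup large enough to matter would appear as a shift or extra scatter in the very comparison you are making. Your process blanks and certified leaf material cover digestion background and recovery. Six pairs per genotype is a modest number, but requiring the whole interval to lie within tolerance already guards against accepting an imprecise result. Testing both genotypes also covers the material you intend to measure.

I would expect no systematic difference, only ordinary analytical scatter of probably a few percent. If the intervals for both metals in both genotypes lie within ±10%, there is little risk of a consequential drying bias, and you can adopt the oven for these measurements on this experiment alone.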